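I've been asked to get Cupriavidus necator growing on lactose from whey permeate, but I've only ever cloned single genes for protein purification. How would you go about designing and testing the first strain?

I'd build it in stages, because wild-type C. necator H16 can't use lactose or either of its component sugars. You need uptake, cleavage and routes for both glucose and galactose, or half the carbon goes unused.

Start by requesting a glucose-positive derivative, such as H16 G+1, and confirm its growth on glucose. Then build two modules:

- For lactose, use E. coli lacZ and lacY under a moderate constitutive promoter. Give lacY a weak ribosome binding site, since excess permease is toxic.
- For galactose, use E. coli galETKM under a separate promoter. Keep the set together, because GalK without enough GalT and GalE accumulates toxic intermediates.

Unlike protein purification, this needs modest, balanced expression, and pET vectors won't work. Use a broad-host-range plasmid such as pBBR1MCS-2, with a ribosome binding site for each gene and a terminator after each module. Build lactose-only and combined versions by Gibson assembly or synthesis, and sequence the whole plasmids. Conjugate from E. coli S17-1, selecting on 200 to 300 µg/mL kanamycin plus 10 µg/mL gentamicin to remove the donor.

Test three clones of each alongside an empty vector at 30 °C in mineral medium with 5 g/L lactose, using washed, fructose-grown cells. Include fructose, glucose and no-carbon controls. Follow growth for a week and measure sugars by HPLC, since PHB storage also raises OD.

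- If lactose is untouched, check LacZ with ONPG on permeabilised cells. Good activity points to an uptake problem.
- If galactose accumulates, increase gal expression, and if glucose does, add E. coli glk.
- If lactose inhibits growth on fructose, reduce lacY first.
- If cultures take off late and at different times, mutants may be escaping an overactive gene. The cause varies by host, so retest colonies and sequence plasmids from the fast ones before raising expression.
- If growth is merely slow, transfer serially on lactose for a few weeks and sequence the improved isolates.

Then move to permeate diluted to 10 to 20 g/L lactose, adding ammonium and trace elements at pH 6.8. Filter sterilise it to avoid browning and precipitation. Once it works, integrate the genes so you can drop the antibiotic.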